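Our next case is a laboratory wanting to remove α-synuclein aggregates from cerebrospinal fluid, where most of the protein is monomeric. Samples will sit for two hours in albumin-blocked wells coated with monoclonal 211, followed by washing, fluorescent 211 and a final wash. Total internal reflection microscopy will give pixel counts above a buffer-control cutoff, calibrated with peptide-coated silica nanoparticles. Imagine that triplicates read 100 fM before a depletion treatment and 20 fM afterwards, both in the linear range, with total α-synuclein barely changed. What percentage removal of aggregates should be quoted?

The first question is whether abundant monomer contributes to the count. Monomer will be captured, but it carries only one 211 epitope, which the capture antibody then occupies. Fluorescent 211 therefore has nowhere to bind, whereas an aggregate offers spare copies. Unrelated proteins such as tau lack the epitope, and blocking, washing and the intensity cutoff suppress stray signal. Moreover, an unchanged monomer background would make removal look smaller, and it would need to be about 10 fM to move the answer from 80% to 89%. That is unlikely with this design.

Monomer could also compete for capture sites and lower aggregate recovery. However, total α-synuclein barely changes, so any competition should be similar in both samples and largely cancel in the ratio. The steady total is itself expected, because femtomolar aggregates represent a very small share of the protein.

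Both readings are in the linear range, so removal is (100 − 20)/100. The laboratory should quote about 80% removal of the α-synuclein aggregates detected by this assay, with the concentrations expressed as nanoparticle-calibrator equivalents.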